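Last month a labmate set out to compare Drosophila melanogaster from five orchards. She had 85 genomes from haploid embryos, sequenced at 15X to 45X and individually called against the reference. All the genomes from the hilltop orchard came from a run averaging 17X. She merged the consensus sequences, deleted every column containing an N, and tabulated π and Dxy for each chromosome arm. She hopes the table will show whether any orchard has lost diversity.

Put the deleted columns back, and base the main table on deeply sequenced flies only. Shallow genomes understate distances. Removing every column with an N can make that bias seem cured, but variable columns attract Ns, so most true polymorphism may vanish and leave sequence skewed toward the reference.

She should keep individual quality masks and calculate differences per site called in both flies, invariant sites included. Next she should chart depth against distance to the reference and to a fixed panel about equally related to all five orchards. The start of the plateau is her cutoff. It may be near 25X, but the evidence is narrow and her own chart must settle it. Flies above it supply each arm's within-orchard and between-orchard averages.

If the hilltop lacks two such flies, she should express its π relative to that of roughly 17X flies from one well-sampled orchard, over matching regions.

Any remaining depth trend as large as the orchard differences needs correcting. She should also rerun without inverted arms and admixed tracts before claiming a loss.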